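Voltage-sensitive dyes are meant to tell us when each patch of heart muscle fires. Over the thin right ventricle of a mouse, however, the detector probably also collects light from the septum beneath. A second, slower rise appears in the trace, and the wall seems to fire late.

The general difficulty is that a measurement which cannot separate neighbours credits everything to the one we had in mind.

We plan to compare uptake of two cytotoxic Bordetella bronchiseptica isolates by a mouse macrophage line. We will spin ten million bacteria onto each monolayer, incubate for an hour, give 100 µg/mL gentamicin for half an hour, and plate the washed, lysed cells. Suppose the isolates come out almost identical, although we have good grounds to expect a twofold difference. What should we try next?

Ask whether two adjoining compartments feed one reading. When they do, the unwanted one can dominate it. Our ventricular wall is the macrophage's interior, and our septum is its outer surface, since a live bacterium from either place makes the same colony. True recovery can be one bacterium in ten thousand added. Put ten thousand outside survivors on top of internal counts of one and two thousand, and twofold becomes about 1.1-fold. We could be discarding a real difference.

The resemblance is only one of logic. A physiologist can reduce the error by reanalysing the trace, whereas we must remove it before plating. On limited evidence, this species can need 1 mg/mL gentamicin for a half-hour kill, tenfold the customary enteric dose. Next, then, test 0.25 to 2 mg/mL against each full inoculum in cell-free medium for that time, wash out the drug, and plate the entire sample. Repeat the comparison at the lowest dose that reliably leaves nothing growing, and without centrifugation, because forced contact with cytotoxic bacteria makes macrophages leak and admit the drug.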